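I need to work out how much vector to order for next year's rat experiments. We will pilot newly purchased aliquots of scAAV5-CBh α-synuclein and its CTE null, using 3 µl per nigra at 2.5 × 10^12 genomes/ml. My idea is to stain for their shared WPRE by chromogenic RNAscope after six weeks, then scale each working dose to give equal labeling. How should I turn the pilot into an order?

Scaling by labeling could make you buy and inject null vector you don't need. Even with 50% extra, this null gives less signal than the α-synuclein vector, for reasons still unknown.

First equalize titers using droplet digital PCR on replicate dilutions. Map how far the pilot staining extends, and add a few rats per vector for staining and tissue vector DNA before neurons begin dying. A DNA shortfall in the null calls for checking the lot and surgery before purchasing. With the nigra covered and DNA equivalent, order for equal doses, however pale the null looks.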